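Dear colleague,

A target that a reagent cannot reach looks much like one that isn't there. Proteins aggregated on beads yield fewer identifications after cool overnight digestion than after a quick, hot protocol, possibly because the enzyme cannot get inside. The recovered peptides look well cut, but say nothing about what stayed behind.

Likewise, a chemical aimed at the inward side of a cell's transporter can appear a feeble inhibitor even in excess. The membrane is keeping it out, and opening that membrane with detergent shows its real strength. Now consider your plan.

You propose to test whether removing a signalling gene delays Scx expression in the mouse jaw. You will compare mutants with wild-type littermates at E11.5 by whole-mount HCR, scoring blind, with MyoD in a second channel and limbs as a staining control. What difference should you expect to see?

You too are sending reagent into dense material, where weak targets can go unrecorded. Your limbs, like those peptides, speak only for themselves. Expect jaws with MyoD but no Scx even in wild types, possibly through poor probe entry. That would hide a real delay and misorder the genes.

Please compare onset on fresh-frozen sections instead of adding probe. Cut both genotypes serially at 12–20 µm and fix on the slide. Wild types should show weak Scx at E11.5. Include earlier and later stages, and require signal above no-probe controls in several embryos before assigning either genotype a date.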